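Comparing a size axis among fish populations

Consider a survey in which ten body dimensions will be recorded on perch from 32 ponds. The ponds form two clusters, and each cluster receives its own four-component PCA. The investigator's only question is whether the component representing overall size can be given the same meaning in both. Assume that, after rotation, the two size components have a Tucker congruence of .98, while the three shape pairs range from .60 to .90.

Accept the size component as equivalent in the two clusters, and keep the separate analyses. Tucker congruence is the sum of the products of corresponding loadings, divided by the square root of the product of their sums of squares. A value of .98 comfortably meets the conventional .95 standard.

Caution is needed when a component fails that standard. Where clusters have only some components in common and the data are moderately noisy, separate fits leave an exactly shared component below .95 roughly half the time, even with rotation to maximal congruence. The lower shape values therefore do not establish that shape is organized differently. Someone wishing to count the shared shape axes would fit all ponds jointly and find where allowing further cluster-specific components stops improving fit appreciably.

This investigator, however, asks only about size, and its agreement has already been detected. A tendency to miss agreement gives no reason to discard it. Present the two loading vectors, state the rotation and the coefficient, and interpret both as the same size axis.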